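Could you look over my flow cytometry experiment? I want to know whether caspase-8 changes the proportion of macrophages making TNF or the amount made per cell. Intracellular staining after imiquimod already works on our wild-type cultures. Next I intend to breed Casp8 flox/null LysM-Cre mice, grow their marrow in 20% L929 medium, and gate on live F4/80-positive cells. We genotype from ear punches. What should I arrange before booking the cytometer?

Overlapping TNF histograms could lead you to dismiss caspase-8 when the cells in your gate still express it. Flox/null marrow in L929 medium may yield only cells that escaped Cre, possibly because one excision kills progenitors at a stage when they depend on the protein. Neither ear punches nor F4/80 would reveal that.

Change the cross to produce flox/flox LysM-Cre animals, in which complete loss may come later, and Cre-negative flox/flox siblings. Change the supplement to 100 ng/mL recombinant M-CSF as well. You should not assume that growth requires necrostatin-1 or a Ripk3 knockout, and either would flatten much of the response you want to see.

Replate on day 6 and give 5 µg/mL imiquimod on day 7. Stain at 3, 6 and 12 hours with your usual secretion block. Record dead cells and LDH release too, since your live gate will conceal extra death.

This approach has not worked uniformly across labs, and the mechanism is conjecture. Before booking, grow one batch, compare yields and markers, and test the finished macrophages by PCR and immunoblot.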